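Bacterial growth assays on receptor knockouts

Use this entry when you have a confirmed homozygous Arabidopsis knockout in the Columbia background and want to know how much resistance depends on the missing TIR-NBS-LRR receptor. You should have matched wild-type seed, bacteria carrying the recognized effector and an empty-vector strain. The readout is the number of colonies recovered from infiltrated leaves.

A knockout's bacterial count reflects whatever defenses remain, and those can fail at a lower temperature than the receptor you removed. Col-0 without RPS4 can look fully resistant to DC3000(avrRps4) at 22°C and fully susceptible at 24°C. The accession-specific gene SNC1 supplies part of the cover, so the customary cool chamber can hide a major contribution.

1. **Settle the temperature before sowing.** This is the decisive step. Grow and infect at 24°C for RPS4, and pilot both 22°C and 24°C for other receptors. Wild type must stay resistant, and by 28°C you should expect its AvrRps4 response to fail.

2. **Put a logger at rosette height.** Leaves may differ from the set point. Hold humidity at 70% and light steady within 90–140 µmol photons/m²/s on eight-hour days, because these may also affect the outcome.

3. **Give every genotype both strains.** Infiltrate four-week-old plants at 5×10⁴ CFU/mL and sample on days 0, 2 and 4. The empty vector separates basal defense from effector recognition.

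4. **Calculate protection.** Subtract the mean log10 effector count from the mean log10 empty-vector count. Wild-type protection minus knockout protection estimates what other genes cannot replace.

5. **Inspect the pattern before concluding.** Strong, equal protection calls for a slightly warmer run, because a backup may be active. Unprotected wild type suggests too much heat or a failed assay. Low empty-vector growth in a mutant indicates raised basal defense.

6. **Test suspected backups genetically.** Run wild type, both single mutants and the double at both temperatures, since warming alone identifies no gene and spares some backups. Candidates include SNC1 and paralogs such as RPS4B.

7. **Repeat independently, recording accession and temperature.** The 24°C recommendation rests on one receptor in one laboratory, and other groups' findings vary, so confirm it in our chambers.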